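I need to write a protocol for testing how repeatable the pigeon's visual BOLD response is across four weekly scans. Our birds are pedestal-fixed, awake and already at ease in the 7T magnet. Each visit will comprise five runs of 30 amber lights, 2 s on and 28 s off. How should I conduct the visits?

Repeatability assumes a subject in the same state each time, and nothing in this dull schedule holds that state steady. Animals with nothing to gain drift between watching and sleeping. Since habituated pigeons doze, sleepier visits would probably give smaller averages, and I would blame the scatter on the imaging.

I'll therefore make every light bring a drink, with no task attached. Experience suggests that this keeps pigeons attentive, although the gain hasn't been quantified. Subject to ethical approval, each visit will follow a night without water and end with free access. Each light will include 1 s of access to about 0.2 ml at the beak tip. Only the lower jaw needs to move, so rigid fixation should keep the images steady. Reward will contribute to the activity, which I'll acknowledge and manage by measuring only in the primary visual entopallium and recording jaw movements, checking for sleep or satiety whenever they stop.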